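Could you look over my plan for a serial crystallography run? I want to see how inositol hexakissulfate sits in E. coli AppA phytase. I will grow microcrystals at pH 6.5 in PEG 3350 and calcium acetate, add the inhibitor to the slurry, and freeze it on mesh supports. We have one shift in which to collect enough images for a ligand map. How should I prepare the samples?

Exchange the slurry into the most inhibitory pH it tolerates, aiming for 3.0, and cryoprotect there too. AppA is inhibited about a hundredfold more weakly in pH 5.5 acetate than in pH 3.0 glycine, which probably explains why routine soaks of pH 6.5 crystals leave empty sites.

Conventional crystals yield the complex in 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, without calcium acetate. Your microcrystals may respond differently, so check diffraction on one aliquot, then load the meshes with the most acidic preparation that diffracts well.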